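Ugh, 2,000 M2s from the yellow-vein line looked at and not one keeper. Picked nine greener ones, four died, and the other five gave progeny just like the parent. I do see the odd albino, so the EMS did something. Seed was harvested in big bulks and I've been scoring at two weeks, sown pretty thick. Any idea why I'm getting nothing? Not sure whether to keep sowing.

My best bet is that the scoring conditions are hiding real mutants and giving you false ones. Crowded, shaded seedlings bleach unevenly, and at two weeks there is little true leaf to judge, so sick or slow plants can look greener. That fits four dying and five breeding like the parent. Also, 2,000 is a small screen, so I'd keep going, but change the setup first.

- Sow thinly, about 2 to 3 cm apart, under even light, with the parent in every tray. Score at three weeks and again at four, looking for reduced yellowing across several expanded leaves. If you have a known suppressor, mix in a few blind to see whether you spot them.

- You may be sampling fewer families than you think, because a few fertile M1s can dominate a big bulk. Only about one in eight progeny of a typical Arabidopsis M1 shows a given recessive mutation. Sample every bulk evenly and aim for 10,000 to 20,000 M2s. Keep track of the bulk, since hits from the same one may be siblings.

- Real mutants may be among those dying, as silencing mutants are often weak or sterile. Transplant candidates early, keep them covered for a few days, and cross poor seed setters with the parent to save the allele.

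- The mutagenesis could be light. Albinos show that it worked, but count them, because around 0.5 to 1 percent or more is reassuring, while one in a few thousand suggests starting again.

The quickest test is to sow a couple of hundred parental seeds thickly and the same number thinly. If greener plants appear only in the thick tray, you have your explanation. If they appear in both, the reporter is unstable and you need a uniform homozygous stock.

If 10,000 well-spaced plants still give nothing heritable, I'd remutagenise with about 0.2 to 0.3 percent EMS for 12 to 15 hours and harvest pools of 25 to 50 M1s.

If you're after cell-to-cell movement mutants and your line is a SUC2-driven artificial miRNA, reconsider the reporter before remutagenising. Phloem delivery can keep veins yellow despite poor local spread, so keep plants with only slightly narrower halos. Driving the miRNA from the epidermal ATML1 promoter makes bleaching depend on crossing secondary plasmodesmata into the mesophyll, and you'd score partial regreening of the blade. A better hit rate isn't established, so pilot it alongside your current line.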